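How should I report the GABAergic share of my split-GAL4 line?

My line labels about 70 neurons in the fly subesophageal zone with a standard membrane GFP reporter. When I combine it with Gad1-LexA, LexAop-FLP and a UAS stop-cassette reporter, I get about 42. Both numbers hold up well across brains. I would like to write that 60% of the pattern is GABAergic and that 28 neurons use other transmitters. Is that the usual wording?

That sentence requires the 42 cells to be among the 70, which you have not shown. You changed genotype and reporter, and an intersection can label neurons outside the counted parent pattern. Those neurons inflate the percentage and shrink the remainder just as reproducibly in every brain.

The discrepancy can be large, with supposed subsets adding up to nearly twice their parent. The evidence is limited and the cause is unsettled, with reporter insertion site and leak both possible. There is no correction factor to borrow, so check your own line.

1. Count the parent and its GABAergic, cholinergic and glutamatergic intersections with matched rearing, staining and imaging. Finding that one intersection is smaller than the parent does not place it inside the parent.
2. Add the three intersection counts. If they exceed 70 by more than counting error, you have overlap, outside cells or both. A total near 70 is inconclusive, because missed neurons can cancel additional ones.
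3. Stain the intersections for GABA. This measures purity in the Gad1 intersection and tests overlap in the others. If mutually exclusive classes still outnumber the parent, suspect outside labelling. Multiplying 42 by its purity will not help, since a truly GABAergic neuron can still lie outside your pattern.
4. Compare soma positions, projections and reporter brightness across genotypes. Look for leak in flies lacking FLP or one hemidriver.
5. Stain the original GFP genotype for GABA. In each brain, calculate the fraction as cells positive for both GFP and GABA divided by all GFP cells. This is the step that answers your question, and subtraction within those brains is valid. For ChAT and VGlut, consider in situ hybridisation, because the antibodies label somata poorly.

Without step 5, report the two counts separately with genotype, spread and sample size. Call the 42 cells "the Gad1-LexA intersection", drop the 60% and the 28, and acknowledge that outside cells could contribute to any behavioural effect.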